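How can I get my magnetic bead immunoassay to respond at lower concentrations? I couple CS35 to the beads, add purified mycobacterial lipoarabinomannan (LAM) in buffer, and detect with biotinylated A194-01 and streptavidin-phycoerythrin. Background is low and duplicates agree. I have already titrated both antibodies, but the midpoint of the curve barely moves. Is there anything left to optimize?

Work on the antigen. Extra antibody cannot reach arabinan ends blocked by succinate or other esters, which is probably your limitation. Strip those esters by mixing LAM 1:1 with 0.5 N NaOH. Try two hours at 37 °C, followed by neutralization and desalting.

The lipid tails come off too, which impairs passive coating, but your beads grab the sugar. In plate sandwiches, this pair saturates at up to about tenfold lower concentration after treatment. That size is unverified on beads, so run a mock-treated aliquot alongside, equalize carbohydrate, and compare midpoints.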